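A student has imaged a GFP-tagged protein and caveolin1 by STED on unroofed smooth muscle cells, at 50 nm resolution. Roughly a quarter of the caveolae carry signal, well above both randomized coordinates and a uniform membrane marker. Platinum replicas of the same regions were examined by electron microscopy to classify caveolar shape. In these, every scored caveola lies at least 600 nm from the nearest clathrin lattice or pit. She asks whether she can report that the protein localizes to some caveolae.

She can, using the ordinary comparison with her controls. Partial overlap becomes misleading when caveolae sit within roughly 100–150 nm of clathrin, because protein on the coat's rim can then spill into the caveolar spot. Her replicas put all the scored caveolae several times farther away than that. Signal cannot bridge such a gap at her resolution, so repeating the experiment with a clathrin stain is unnecessary.

She should report occupancy as the number of caveolin1 spots with above-background signal within about 75 nm of the center, divided by the number scored. The randomized and membrane marker values belong beside it. She can then align and average about 100 caveolae and compare the protein's radial profile with that of caveolin1. Individual spots should be shown too, since the unoccupied majority will weaken the average.

The conclusion is that the tagged protein occupies a subset of caveolae on the bottom membranes of these fixed cells. An antibody against the endogenous protein is the usual confirmation. Any statement about caveolar shape should rest on the replicas.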